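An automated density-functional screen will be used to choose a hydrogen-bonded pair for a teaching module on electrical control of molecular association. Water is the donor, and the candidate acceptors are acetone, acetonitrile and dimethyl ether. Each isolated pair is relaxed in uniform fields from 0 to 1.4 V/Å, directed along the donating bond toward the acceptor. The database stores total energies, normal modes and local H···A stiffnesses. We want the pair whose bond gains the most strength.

Candidates will be ranked by D(F) − D(0) at a common field, where D(F) = E_water(F) + E_acceptor(F) − E_pair(F). Sorting by stored stiffness would rank the curvature of the wells, which need not follow their depth. Contact distances can likewise stay level during strengthening.

The workflow must therefore add an optimization of every monomer at every field, with its dipole aligned and identical computational settings. This matters greatly here, since zero-field references would reward an acceptor simply for being very polar. The resulting D includes the penalty for deforming and reorienting the partners. Runs that switch conformer or fail to converge will be flagged and excluded.

Each score will be accompanied by the donor O–H frequency change from zero field, with free water as a control. Red shifts offer qualitative support above roughly 0.5 V/Å, but near that value they can appear without any gain in binding. This boundary is not established for these acceptors, so we will plot shift against D for each and resolve disagreements in favor of the energy.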